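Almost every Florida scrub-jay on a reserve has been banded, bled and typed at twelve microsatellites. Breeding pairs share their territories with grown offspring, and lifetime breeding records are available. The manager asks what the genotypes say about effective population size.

Fewer parents mean more shared parentage, so sibling frequency estimates 1/Ne up to a constant. Stay-at-home offspring inflate that frequency, implying that removing relatives raises Ne. Yet in a near-census, removal beyond territory scale can substantially lower the estimate. The evidence is limited to wolves, so test several distances, starting with first-degree pairs within one home range. Favour the distance matching Ne = (kN − 1)/(k − 1 + V/k), where N counts territorial adults, and k and V are the mean and variance of territory-winning offspring over completed lives.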